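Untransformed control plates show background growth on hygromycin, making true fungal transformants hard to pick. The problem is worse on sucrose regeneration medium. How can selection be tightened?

Most likely the hygromycin dose is too low for your regeneration conditions. Osmotic stabilisers can reduce its effectiveness, so a concentration chosen on ordinary agar often fails on sucrose. Repeat the kill curve on the exact regeneration medium, using mock-transformed, PEG-treated protoplasts at your usual density. Try 0, 50, 100, 200, 400 and 600 µg/ml, and use the lowest dose that stays clean for as long as you would pick colonies. Include a resistant strain if you have one.

In the same experiment, compare sucrose with 1 M sorbitol and plate a tenfold dilution of the cells. If sorbitol clears the background and regeneration remains good, switch. If dilution clears it, spread each transformation over more plates, since crowded cells and undigested hyphae survive selection better. Filtering protoplasts through Miracloth helps remove those fragments. Avoid KCl or NaCl as the stabiliser, because high salt weakens hygromycin. Acidity does too, so buffer towards pH 7 to 7.5 if your fungus tolerates it.

If ordinary plates also stay leaky at high doses, try a fresh drug stock. Add it to agar cooled to about 50°C, and store plates cold and dark for no more than a couple of weeks. With overlays, calculate the dose for the total agar volume, since the drug diffuses into both layers. A good starting routine is 12 to 18 hours of drug-free recovery followed by a selective overlay. Longer recovery lets untransformed hyphae establish.

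For the plates you already have, add a fresh selective overlay and pick colonies that push through it and keep expanding. Transfer tiny hyphal tips to hygromycin plates without sucrose, where background should stall, then single-spore the survivors and confirm by PCR.

If controls still grow at 400 to 600 µg/ml with fresh drug, the strain is probably too tolerant for this marker to be economical. Run kill curves for nourseothricin and G418, and move to whichever gives the cleaner cutoff.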